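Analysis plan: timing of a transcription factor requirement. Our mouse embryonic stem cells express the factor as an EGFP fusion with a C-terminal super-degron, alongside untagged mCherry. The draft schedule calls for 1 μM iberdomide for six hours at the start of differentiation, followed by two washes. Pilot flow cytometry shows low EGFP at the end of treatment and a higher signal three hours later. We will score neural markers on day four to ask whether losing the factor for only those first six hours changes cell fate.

The pilot stops at 3 h after a micromolar dose, just before recovery can reverse. Following 0.1–1 μM iberdomide, tagged EGFP rises and then drops again by 6 h, even with a second wash. A fate change attributed to six hours of loss could therefore reflect much longer depletion.

We will establish the window before scoring fate. Cells will receive 1, 3, 10 or 30 nM for 6 h, with 10 nM the leading candidate because it depletes nearly as fast as 1 μM. Sampling will occur before dosing and 0, 3, 6 and 24 h after washout, alongside identically washed vehicle and continuous-drug controls. Using geometric means in mCherry-positive cells, we will express (EGFP − background)/mCherry relative to vehicle.

Differentiation will use the lowest adequately depleting dose whose 6 h and 24 h levels stay near or above the 3 h level. Tagged EGFP regains roughly 70% after 10 nM, but our fusion needs its own verification. Conclusions will refer to a pulse of depletion followed by the measured, probably partial, restoration.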